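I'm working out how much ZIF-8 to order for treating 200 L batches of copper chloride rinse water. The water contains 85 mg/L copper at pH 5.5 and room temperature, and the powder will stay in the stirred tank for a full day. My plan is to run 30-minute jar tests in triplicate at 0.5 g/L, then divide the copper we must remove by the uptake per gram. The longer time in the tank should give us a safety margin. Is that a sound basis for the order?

No, because the extra time may cost you uptake. ZIF-8 is unstable in copper solution, and under conditions like yours it can bind copper fast and later let some go. The 30-minute figure can exceed the equilibrium one by roughly 20–30%, which would leave your calculated order about a fifth short. Not every lab gets the same result, and dose and pH may well matter, so test your own water instead of applying a correction factor.

1. Set up three jars of rinse water at 0.5 g/L and a fourth with no powder. Use enough liquid that sampling barely changes the volume.
2. Sample before dosing, at about 10, 20, 30, 75 and 120 minutes, and at 24 hours. Note the pH, filter immediately and measure copper.
3. Plot concentration against time. If it turns upward by more than the spread among jars, refilter a late sample through a finer membrane to rule out particles. If the rise persists, the solid is releasing copper.
4. Find where the concentration stops changing. That can take about 75 minutes in this kind of mixture, but let your own curve decide. If it is still drifting, extend the run or label the result as 24-hour uptake, which matches your tank.
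5. Work out q = (C₀ − C)V/m, with the starting and plateau concentrations in mg/L, jar volume in litres and initial powder mass in grams. Keep any early peak out of the sizing.
6. Estimate the grams needed per batch as 200 × (85 − target concentration)/q.
7. Repeat the time course at that dose, since uptake per gram need not carry over from one dose to another.

The added samples will expose a release but won't stop it. Base the order on a dose that still meets your copper target after a full day of contact.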